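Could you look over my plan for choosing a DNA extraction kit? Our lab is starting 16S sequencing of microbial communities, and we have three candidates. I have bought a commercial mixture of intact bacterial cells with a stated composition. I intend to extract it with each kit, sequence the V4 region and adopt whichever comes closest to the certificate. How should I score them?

Buy a second whole-cell mock from another supplier before scoring anything. A mock can miss its certificate for reasons peculiar to that product, so the closest kit may simply have a bias that offsets the oddity.

Extract both mocks in duplicate with every kit, alongside blanks and split specimens from at least three donors. Sequence matching DNA standards to expose errors arising after extraction.

For expected shares, multiply each cell fraction by its 16S copy number and divide by the sum of those products. Calculate observed-to-expected ratios and Bray-Curtis dissimilarity by genus. Aim for roughly threefold agreement for cells and 1.5-fold for DNA.

The pattern across mocks matters most. If all kits severely distort one mock alike but recover the other, report the distorted one and leave it out of the ranking. If one kit alone fails both, suspect that kit. If everything fails, inspect the shared steps.

Choose on the interpretable mock, clean blanks and practicality, and confirm that donors differ far more than kits. Even kits that agree may share a bias.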